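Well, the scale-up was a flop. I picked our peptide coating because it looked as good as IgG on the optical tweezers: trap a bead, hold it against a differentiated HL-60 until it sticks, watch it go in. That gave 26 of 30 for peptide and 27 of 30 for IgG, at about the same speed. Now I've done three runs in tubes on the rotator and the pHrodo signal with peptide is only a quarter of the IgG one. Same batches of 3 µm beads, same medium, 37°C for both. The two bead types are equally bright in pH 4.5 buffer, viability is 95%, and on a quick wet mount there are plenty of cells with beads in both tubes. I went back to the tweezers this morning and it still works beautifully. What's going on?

Most likely your peptide beads bind in the tubes, but many stay outside, where pHrodo is dim. A weak opsonin can look as good as IgG when you hand cells the bead, possibly because longer, firmer contact pushes them into engulfing. That may be happening on your tweezers, but needs checking, as the wet mount doesn't show whether beads are inside.

The peptide could also capture fewer beads under shear, or its phagosomes could acidify less or later. Equal brightness at pH 4.5 only shows that the dye works. Less likely, the peptide beads are clumping or sticking to the tube, lowering the dose.

One experiment should separate these. Run both coatings at about ten beads per cell, either rotating or spun onto the cells at 300 g for a minute or two and left still. Sample at 15, 30 and 60 minutes, with a 10 µM cytochalasin D control. Chill, stain outside beads with something that recognises each coating or a shared biotin tag, and count inside and outside beads on at least 100 cells. Read pHrodo on a parallel live aliquot.

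If peptide beads attach but stay outside, it's a weaker trigger, so try a denser or different coating. If that happens only when rotating, use static incubation if your application allows. If peptide gives fewer beads per cell and spinning closes the gap, it's capture, so use the spin or raise the peptide density and add a PEG spacer. If internal counts match but pHrodo is dimmer, it's acidification, so score uptake by outside staining and follow up the maturation difference. Clumps or bead loss in a cell-free tube call for BSA blocking and brief sonication.

Keep the tweezers for mechanics, and rank future coatings in freely mixed tubes, at matched densities below the uptake plateau. Use beads labelled with an Atto647 oligonucleotide, and after uptake quench half of each sample with 1 µM complementary BlackBerry Quencher oligonucleotide for ten minutes on ice. The internalised fraction is about (Q/U − r)/(1 − r), where Q and U are the background-subtracted mean fluorescence of all cells with and without quencher, and r is the same ratio for free beads. Don't rank by percentage positive, since one internal bead keeps a cell positive however many remain outside.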